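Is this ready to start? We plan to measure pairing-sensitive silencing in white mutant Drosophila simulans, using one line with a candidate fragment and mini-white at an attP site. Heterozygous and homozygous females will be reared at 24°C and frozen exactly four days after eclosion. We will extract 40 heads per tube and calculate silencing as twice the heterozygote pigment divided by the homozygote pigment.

Most people would worry about eyes darkening with age, but your timed collection covers that. My concern is the constant built into your formula, since an unverified input hands its error straight to the output. Biochemists meet this when they count a protein's radicals using its spectrum in isolation: a bound partner can reduce the absorbance, and the count comes out low.

Your input is "twice". In melanogaster, mini-white with no fragment can rise far beyond twofold at some landing sites, for unexplained reasons. If simulans behaves likewise, which needs checking, you would underestimate silencing and might discard a real element.

Before starting, make an empty-reporter line at the same attP site and collect it on the same schedule. Its two zygosities will show whether doubling holds. Then replace your formula with the test heterozygote/homozygote ratio divided by the empty reporter's, propagating error from all four measurements.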